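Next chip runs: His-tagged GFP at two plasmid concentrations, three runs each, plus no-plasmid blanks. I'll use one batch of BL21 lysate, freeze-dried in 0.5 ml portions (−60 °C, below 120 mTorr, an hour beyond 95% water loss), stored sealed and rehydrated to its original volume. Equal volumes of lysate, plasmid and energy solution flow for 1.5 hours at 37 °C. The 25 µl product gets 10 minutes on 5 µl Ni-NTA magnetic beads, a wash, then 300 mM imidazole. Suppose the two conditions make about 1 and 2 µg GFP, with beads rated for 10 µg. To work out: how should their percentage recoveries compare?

The percentage recoveries should be about the same, with the higher-expressing condition giving roughly twice as much purified GFP.

The loads are only 10% and 20% of the beads' rated capacity, so neither approaches saturation. With binding sites in excess, the fraction captured depends mainly on tag affinity, bead amount and contact time, all of which are the same. Ten minutes may not capture everything, and the wash and elution will lose some, but those losses are roughly proportional to the load.

Could freeze-drying leave damaged lysate proteins that foul the beads? Both conditions receive the same amount of the same batch, so any fouling would lower both recoveries together. To separate them, it would have to remove most of the bead capacity, and nothing here suggests that. Any loss of synthetic activity is already reflected in the 1 and 2 µg yields.

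For each run, I'll divide eluted GFP by input GFP, using blank-subtracted fluorescence corrected for volume and read in matched buffer. The two means should agree within run-to-run scatter.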